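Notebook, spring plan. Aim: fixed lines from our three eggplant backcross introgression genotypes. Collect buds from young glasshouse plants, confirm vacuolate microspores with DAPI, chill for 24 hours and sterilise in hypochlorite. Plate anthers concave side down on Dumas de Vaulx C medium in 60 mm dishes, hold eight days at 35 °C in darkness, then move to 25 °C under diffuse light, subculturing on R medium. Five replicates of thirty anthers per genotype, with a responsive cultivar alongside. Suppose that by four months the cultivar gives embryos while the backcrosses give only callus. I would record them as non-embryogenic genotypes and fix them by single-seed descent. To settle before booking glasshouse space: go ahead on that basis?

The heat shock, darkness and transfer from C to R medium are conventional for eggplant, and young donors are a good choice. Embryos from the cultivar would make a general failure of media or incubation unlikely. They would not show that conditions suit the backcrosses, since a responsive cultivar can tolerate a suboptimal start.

So which condition could give living, growing cultures but no embryos? Staging is an unlikely culprit, since I will confirm it with DAPI in each genotype. Too few anthers would explain missing a rare embryo, but 150 should reveal any useful response. The induction medium is the stronger suspect. C medium is rich in auxin and sugar, and auxin supplied with kinetin is a standard way of raising callus. The balance between organised and disorganised growth depends on genotype, and introgressed segments could shift it. If that happens here, all five replicates will give callus for the same reason, and I will have labelled the plants non-embryogenic when I have only shown that one recipe fails. All three backcrosses could fail together, particularly if they share a parent.

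I will not go ahead on that reading. Alongside C medium, I will plate three replicates of 15 anthers per genotype on an induction medium with no auxin and much less sugar. My starting choice is half-strength MS with 1.5% sucrose and zeatin riboside at 2 mg/L, with the same chilling and heat shock. I cannot be sure it will work, so I will score embryos and callus separately and rely on single-seed descent only for genotypes that give no embryos on either medium.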